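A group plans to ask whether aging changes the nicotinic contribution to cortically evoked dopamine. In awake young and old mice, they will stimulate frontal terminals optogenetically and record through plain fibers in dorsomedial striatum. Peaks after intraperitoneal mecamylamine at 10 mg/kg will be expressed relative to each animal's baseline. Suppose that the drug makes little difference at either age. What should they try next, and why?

Model answer: Sensor expression might differ with age, but normalizing within animals deals with that.

The weakness is that an intervention is being scored by the end product of a strongly driven pathway. If modest activity already gives full output, a large reduction goes unseen. Yeast strains that splice a required RNA with quite different efficiencies can both grow, because growth takes so little of its product.

Here the dopamine peak stands in for growth, and unblocked receptors for the leftover splicing. Whether strong drive really overcomes the block is untested. It is known, however, that this systemic dose can leave the optogenetic response intact while markedly reducing sensory responses. The group would underestimate the nicotinic contribution and could miss any change with age.

They should next apply mecamylamine at the recording site, because peripheral effects cap the injected dose and weaker stimulation offers no assured rescue. This requires added infusion access or a new cohort with optofluid cannulas. After a 7.5-minute baseline, they should infuse 2 µg/µL at 0.06 µL/min for about ten minutes and record again, giving each mouse saline on a counterbalanced day. Roughly 60% of the response is ordinarily lost, but the figure for old mice must be measured. They should then compare the drug–saline difference between ages.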